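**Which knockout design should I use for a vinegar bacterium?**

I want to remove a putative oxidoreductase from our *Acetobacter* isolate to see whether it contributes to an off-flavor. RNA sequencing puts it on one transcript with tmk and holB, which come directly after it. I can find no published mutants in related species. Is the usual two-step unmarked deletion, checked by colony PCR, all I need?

Build a second allele alongside it. DNA replication needs tmk and holB, and even in-frame deletions can remove internal promoters or destabilize RNA, so you might recover only wild type.

Between the same arms, insert a terminator-free resistance cassette whose own promoter fires toward tmk. Preserve tmk's translation signals, counterselect with that antibiotic, verify that target and vector are gone, and leave the cassette there.

This approach extrapolates from one *Pseudomonas* locus, so measure downstream transcripts and complement any flavor change. Prefer the unmarked mutant if it emerges with normal expression.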